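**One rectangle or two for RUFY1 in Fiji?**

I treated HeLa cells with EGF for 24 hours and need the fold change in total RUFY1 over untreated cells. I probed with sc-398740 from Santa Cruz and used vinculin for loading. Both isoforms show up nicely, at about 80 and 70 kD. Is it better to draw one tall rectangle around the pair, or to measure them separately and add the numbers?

You are using sc-398740 on HeLa lysate, and in that combination the 70 kD band does not respond to RUFY1 knockdown. It is a cross-reaction that happens to match the short isoform's size. Either of your options would count it, inflating abundance and muting any EGF response. For instance, if the bands start equally bright and the lower one holds steady, a threefold rise would look twofold.

Draw one tight rectangle around the 80 kD band. Choose a background region that also avoids the lower band, and rerun the gel for longer if you cannot separate them. Invert the image if necessary so that bands are bright, subtract the background mean from the band mean, and multiply by the area. Divide by vinculin measured the same way, then by the average untreated ratio on that blot.

Call the result "long-isoform RUFY1", because a total requires an antibody validated for both forms. This cross-reaction has not been widely tested, so confirm it with an siRNA against all isoforms. Only the upper band should fade.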